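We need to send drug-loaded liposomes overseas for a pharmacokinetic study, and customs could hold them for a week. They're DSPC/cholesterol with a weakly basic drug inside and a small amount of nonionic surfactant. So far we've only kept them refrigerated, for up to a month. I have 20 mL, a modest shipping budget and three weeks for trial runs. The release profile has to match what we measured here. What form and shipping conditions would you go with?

I'd ship them as a liquid at 2 to 8°C, the only condition you have data for. Avoid dry ice, because freezing can cause leakage or crystallise the drug inside, changing release even when size looks fine.

1. Rent or buy a passive shipper with 5°C phase-change packs, rated for as close to ten days as you can afford. Choose a courier that will refrigerate it during customs holds, and include a temperature logger. Keep frozen gel packs away from the vials.

2. Set aside about 6 mL for trials, 10 mL for the study and 4 mL as a reference and reserve, adjusting for your doses. Use sterile, well-filled vials, since shaking with air can foam the surfactant and disturb the vesicles.

3. Start trials now, holding aliquots for ten days at 4°C, at 4°C with shaking, and at 25°C. Add 48 hours at 37°C and one freeze-thaw so you can interpret any excursion on the logger.

4. Compare size, PDI, free drug, total drug and release against the refrigerated control. Set limits first, such as size within 10%, free drug up by less than five percentage points and a release similarity factor (f2) of at least 50.

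5. Have the recipient arrange permits and a customs broker beforehand, and dispatch on a Monday. Before dosing, they should check size, free drug and release using your protocol, while you test the retained reference.

Watch the batch age, because trials plus transit will take you past your month of experience. If possible, run trials on this batch and ship a fresh one after confirming its release matches.

If the 25°C sample passes, a cheaper insulated cool box is reasonable in mild weather. If a week's hold proves too much even when cold, send empty gradient liposomes for loading on site, then verify release there. I'd only consider freezing or freeze-drying with sucrose for months of storage, as three weeks is tight to validate either. Even with sucrose, some nonionic surfactants can make liposomes clump on freezing, so you would need to test-freeze your exact formulation and recheck free drug and release.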